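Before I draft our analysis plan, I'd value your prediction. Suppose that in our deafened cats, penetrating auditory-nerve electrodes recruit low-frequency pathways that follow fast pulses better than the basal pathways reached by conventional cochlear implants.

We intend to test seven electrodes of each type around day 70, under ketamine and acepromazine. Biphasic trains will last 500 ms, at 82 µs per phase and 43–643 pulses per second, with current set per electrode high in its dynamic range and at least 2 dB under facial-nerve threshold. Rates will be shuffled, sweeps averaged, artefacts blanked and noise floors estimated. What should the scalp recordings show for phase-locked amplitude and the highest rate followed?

Your scalp signal sums activity synchronized to the pulses, so it depends on both how many neurons are recruited and how well they keep time. Better temporal following should therefore become most apparent as the rate rises and the basal pathways begin to lose synchrony.

The main alternative I would consider is unequal drive. If the facial-nerve limit held the conventional electrodes near auditory threshold while the penetrating ones ran near saturation, you could get larger responses and a higher apparent cutoff simply through better signal-to-noise. That would require a substantial, systematic mismatch, though, and you are setting each electrode high in its own dynamic range. Equal currents would be a much worse match, given the different thresholds. Residual differences should mostly scale the response across rates, and the broad spread from a conventional implant may even favour its amplitude. Recording each level relative to threshold and saturation, and comparing curves normalized to their low-rate responses, should be sufficient.

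The scalp also mixes generators with different latencies, which can cancel at particular rates. Expect some peaks and dips, and avoid defining the cutoff by the first dip. Early generators can follow faster than the midbrain, so some electrodes may remain above noise at 643 pulses per second. That could compress the difference in cutoffs, but it should not reverse it. Phase slope against rate will help identify the contributing latencies.

On your supposition, I predict that both types will follow slow trains, with the penetrating electrodes retaining greater phase-locked amplitude at a few hundred pulses per second and staying above the noise floor to higher rates on average. Low-rate amplitudes need not differ in the same direction. I would make the interaction between electrode type and rate the main comparison, and treat any electrode still following at 643 as having a limit of at least that value.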